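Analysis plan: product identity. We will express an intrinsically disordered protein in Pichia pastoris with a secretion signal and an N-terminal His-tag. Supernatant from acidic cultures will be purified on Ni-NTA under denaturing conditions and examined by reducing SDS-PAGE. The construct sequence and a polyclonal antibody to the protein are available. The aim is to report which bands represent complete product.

The product is both disordered and secreted by yeast, so neither gel position nor nickel capture will count as evidence of length. In such a protein, O-mannosylated fragments can run well above the intact calculated mass, and tagless fragments can copurify even in 6 M guanidine. We will require evidence for both ends.

Reduced eluate will be blotted for tag and target beside a similar amount of tagged control. Bands showing target without tag will be treated as suspected truncations. A stained gel of concentrated eluate will be used to look for small fragments.

Major bands, including the highest, will be N-terminally sequenced, allowing for mixed starts. Maximum polypeptide mass will be estimated as 110 Da times the number of residues from the observed start to the construct's end.

A C-terminally tagged version will undergo the same blots and sequencing, so that both ends can be read on one band. We will report a band as full length when it has only the expected start and carries the C-terminal tag.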